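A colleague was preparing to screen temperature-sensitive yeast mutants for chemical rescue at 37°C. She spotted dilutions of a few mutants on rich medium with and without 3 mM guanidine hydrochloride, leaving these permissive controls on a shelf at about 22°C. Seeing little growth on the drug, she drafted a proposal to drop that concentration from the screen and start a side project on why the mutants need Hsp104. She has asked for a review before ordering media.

Neither decision follows from those plates. Guanidine is much more inhibitory in the cold. At about 22°C, 3 mM can delay or abolish colony formation in wild type, particularly from dilute spots. Yet it barely affects wild type at 30°C and is usable at 37°C, so dropping it could lose real rescues. I recommend this sequence.

1. Keep 3 mM in the 37°C screen, comparing each mutant with and without drug alongside wild type.

2. Move the permissive controls to 30°C if the mutants tolerate it. Otherwise, use the warmest incubator setting that suits them.

3. At that setting, spot serial dilutions of mutants and parent on 0, 0.5, 1, 2 and 3 mM. Streaks would understate the inhibition, and extra nutrients will not relieve it. Put the parent on the same batch at 30°C, where healthy growth argues against a pouring error.

4. Photograph at matched times, then incubate longer to reveal delayed colonies. Divide dilution-corrected counts with drug by those without, and select the highest dose that dependably produces single colonies. This pilot matters because the available evidence, qualitative and from few strains, fixes no temperature cutoff.

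5. Before using that dose to ask about Hsp104, passage a prion reporter on it through single colonies. Score the cured fraction without drug against an untreated control, remembering that only dividing cells are cured. If no tolerated dose works, use dominant-negative Hsp104.

6. Divide each mutant's treated growth by its untreated growth, and compare with the parent's ratio at the same temperature. Reduce the dose first if the parent hardly grows.

7. Delete HSP104 in any mutant that remains unusually sensitive. The side project is justified only if the deletion reproduces the defect without guanidine, since the drug has other effects.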